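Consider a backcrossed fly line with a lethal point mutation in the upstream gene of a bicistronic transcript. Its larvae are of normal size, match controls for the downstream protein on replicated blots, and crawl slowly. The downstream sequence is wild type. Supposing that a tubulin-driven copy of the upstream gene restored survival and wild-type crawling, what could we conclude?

One alteration sits in a structure serving two functions, so it might impair both. A mutation that blocks self-association of the export protein Rev, for example, also misplaces it within the cell.

For that to spoil this rescue, the allele would have to diminish the second protein. The fly allele moi^1 does so, roughly halving dTgs1, which is why its healthy rescue requires both genes. Here, however, the partner has its normal sequence and abundance, leaving no deficit to replace.

We can attribute the lethality and slow crawling to the upstream gene, and use the single-gene rescue as the crawling baseline.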